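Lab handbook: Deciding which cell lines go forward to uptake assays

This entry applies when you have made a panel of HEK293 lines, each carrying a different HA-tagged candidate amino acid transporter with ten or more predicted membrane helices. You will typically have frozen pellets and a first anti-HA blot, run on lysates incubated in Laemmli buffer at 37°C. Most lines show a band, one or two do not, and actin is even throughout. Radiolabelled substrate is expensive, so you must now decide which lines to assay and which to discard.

The usual approach is to discard the lines with blank lanes, but this can throw away cells that express the transporter. Although 37°C is gentler than boiling, it can still make a very hydrophobic protein undetectable, probably through aggregation. Actin and the other transporters can blot normally while this happens. Mark blank lines "unconfirmed" until you have tried room temperature.

1. **Take a fresh, washed pellet.** Cooling the old lysate may not undo aggregation.
2. **Digest with DNase I before adding SDS.** Otherwise the unheated lysate will be too viscous to load well.
3. **Add an equal volume of room-temperature 2× Laemmli buffer.** Final concentrations should be 2% SDS and 5% β-mercaptoethanol, to solubilise and reduce the proteins.
4. **Split the lysate before any warming.** Hold one aliquot at room temperature and one at 37°C for about 45 minutes. This step matters most, so include it in the first blot of future panels. If you can run only one condition, use room temperature.
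5. **Load equal amounts side by side, with identically treated untagged cells.** These reveal which bands are background.
6. **Include a long exposure.** A recovered band may be faint.
7. **Adopt the condition with the clearest specific band for each protein.** Evidence for room-temperature rescue is thin, and it may not always be better, so let the paired lanes decide.

Do not reject a line on band size alone. Membrane proteins can run about 20–25% below their predicted mass, and mild treatment can preserve dimers. Test a band at twice the expected mass by heating a separate aliquot to 80–85°C. Its loss while the monomer persists supports a dimer.

Lines with a specific band under either condition pass the expression check for uptake assays. For those still blank, move on to immunofluorescence, other extraction or transfer conditions, and construct and transcript checks.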